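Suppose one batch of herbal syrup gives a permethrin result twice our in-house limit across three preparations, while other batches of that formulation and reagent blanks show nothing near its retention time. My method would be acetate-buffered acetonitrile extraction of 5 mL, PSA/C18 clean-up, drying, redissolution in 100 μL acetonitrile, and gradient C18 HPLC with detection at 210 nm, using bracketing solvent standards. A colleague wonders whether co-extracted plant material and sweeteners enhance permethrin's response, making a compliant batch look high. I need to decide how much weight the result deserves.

I'll follow the permethrin from the syrup onwards. Being very hydrophobic, it moves into the acetonitrile while most sugar stays in the water, and the buffer protects it from hydrolysis. Some could remain on the C18 sorbent or in the dried residue, though little would evaporate. Those losses all lower the result. Evaporation of the final 100 μL would raise it, but doubling requires losing half the solvent in all three preparations, which seems unlikely.

At the detector, could the matrix double its response? Enhancement on that scale arises in electrospray sources and GC inlets. In a UV cell, absorbances simply add, and permethrin arrives in essentially the same mobile phase whether it came from a sample or a standard. I'd expect response differences of roughly a few percent.

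Something could co-elute, since 210 nm is unselective. However, the other batches carry the same sweeteners and herbs and show nothing there, so I'd need a compound peculiar to this batch, at the right retention time, supplying at least half the peak. That is possible, but less likely than permethrin.

I'd give the result substantial weight and hold the batch as probably over the limit. Before formal rejection, I'd confirm identity through the cis and trans peaks and their spectra, or by mass spectrometry.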